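When does a positive signal identify what produced it? In canine mast cell tumours, dividing cells are stained brown for Ki-67. Inflammatory cells often turn faintly brown as well, and reactive supporting cells also label, so software counting all brown nuclei can overrate the tumour's proliferation.

In retinal cultures, βIII-tubulin staining is used to measure nerve fibre regrowth. Some migrating glial cells also contain this protein, and a separate glial stain is needed to distinguish them. Both measurements absorb a population that the marker was never meant to count.

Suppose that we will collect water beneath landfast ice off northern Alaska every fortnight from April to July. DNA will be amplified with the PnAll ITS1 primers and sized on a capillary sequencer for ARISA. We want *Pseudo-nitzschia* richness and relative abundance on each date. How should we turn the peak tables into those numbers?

Again, one marker selects from a mixture, and any outsiders that share it will be credited to the target. The primers correspond to the stains, and *Fragilariopsis oceanica* to the inflammatory or glial cells. This common Arctic diatom amplifies at 190 bp, within the genus's range. Counting it adds a species and multiplies true proportions by 1 − f, where f is its share of signal. Keeping only strong signals, which probably helps in tumours, would fail here because the primer match is perfect.

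Classify peaks by length instead, calibrated against sequenced products at 1 bp resolution. Accept 142, 147, 150, 151, 168, 178 and 180 bp, counting 150 and 151 as one species. Exclude 190 bp, and leave the rest unassigned, as they may be other polar genera. Calculate richness from confirmed targets, and divide each by their summed signal.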